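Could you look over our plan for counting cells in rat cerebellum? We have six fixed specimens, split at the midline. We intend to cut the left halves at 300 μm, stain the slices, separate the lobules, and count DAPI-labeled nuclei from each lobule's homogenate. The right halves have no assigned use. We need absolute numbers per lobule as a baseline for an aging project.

Reserve those right halves for measuring recovery. Cutting, trimming and transferring many fragments can lose nuclei without leaving anything visible behind. In finely dissected mouse cortex the deficit can be a quarter or more, and replicate aliquots cannot reveal it because they all come from the same depleted suspension.

1. Homogenize and count each right half without sectioning it. Treat the white matter, deep nuclei and peduncles identically on both sides, since any mismatch will distort the apparent loss.
2. Pool the left-side pieces by lobule, homogenize in a known volume, and sample straight from the homogenizer.
3. For each rat, compute F = intact right total / sum of left lobules.
4. Multiply that rat's lobule counts by F, then average across rats.
5. Check that the factors are similar, and publish them with the raw counts. Compare the intact totals with independent counts of the same anatomy.

The factor of about 1.4 used for mouse cortex should not be borrowed for your tissue and thickness. Your own factor assumes symmetry and uniform proportional loss, so it cannot rescue a lobule that crumbles more than the others.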